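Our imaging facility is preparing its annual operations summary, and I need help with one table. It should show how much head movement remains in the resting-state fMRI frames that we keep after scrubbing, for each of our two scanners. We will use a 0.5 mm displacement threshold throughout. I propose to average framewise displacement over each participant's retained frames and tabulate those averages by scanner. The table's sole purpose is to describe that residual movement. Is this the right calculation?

The quantity you want to report is movement in the kept frames, and your average is taken over exactly those frames.

That same average causes trouble when it is used alone to approve connectivity data for comparisons between people. It omits the scrubbed frames, and connectivity can pass a check against it while still varying with how much data each person lost. For that purpose, one also tests scrubbed count and proportion retained. Your table makes no claim about connectivity, so it needs neither those tests nor the exclusions that accompany them.

For each participant, sum the framewise displacement values of the retained frames and divide by the number of those frames. Use the values from the original time series, so that you don't create artificial jumps across the gaps. For each scanner, give the number of participants and the median and interquartile range of their averages. State the displacement definition and the 0.5 mm threshold in the caption, label the column "Mean framewise displacement in retained frames", and produce the table as you proposed.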